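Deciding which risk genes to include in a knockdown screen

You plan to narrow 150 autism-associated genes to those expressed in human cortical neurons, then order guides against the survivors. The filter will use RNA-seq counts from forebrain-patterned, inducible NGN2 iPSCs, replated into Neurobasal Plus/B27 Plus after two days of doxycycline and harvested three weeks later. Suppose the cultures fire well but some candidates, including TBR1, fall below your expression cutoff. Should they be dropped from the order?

Do not drop genes using counts from that culture schedule. Plus given at replating redirects these neurons toward a posterior identity, prior patterning notwithstanding. Lower TBR1 mRNA is part of that response, as is a large rise in HOXA1. Good firing does not exclude it. Your filter could therefore discard the very cortical genes the screen is meant to examine, and relaxing the cutoff would not restore the right expression profile.

Correct the cultures as follows.

1. Retain six days of patterning (500 nM LDN193189, 1 µM PD0325901, 1 µM IWP2) and the subsequent two days of 2 µg/mL doxycycline.
2. Replate into standard Neurobasal containing retinoid-free B27, using neither Plus component.
3. Introduce Plus once seven days have passed, by which point it has little effect on regional identity. At two weeks, FOXG1 and TBR1 antibodies should each label some four-fifths of the neurons.
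4. Sequence these cultures at three weeks, order guides against the genes that clear the cutoff in them, and grow the screening cells on the same schedule.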